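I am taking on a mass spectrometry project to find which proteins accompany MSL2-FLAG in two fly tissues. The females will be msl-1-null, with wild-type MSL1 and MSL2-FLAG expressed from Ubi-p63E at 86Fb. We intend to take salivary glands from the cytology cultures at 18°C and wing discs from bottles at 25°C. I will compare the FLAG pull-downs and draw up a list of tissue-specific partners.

In this design, tissue and temperature change together. I would be tempted to trust the ubiquitin promoter to hold the bait steady, yet adult females of this genotype contain more MSL1 and MSL2-FLAG at 18°C than at 25°C. The response of larval tissues remains an open question. If their levels shift, a partner could look tissue-specific simply because its recovery depends on dose.

Blotting cool glands against warm discs would not separate the two variables. I need one cross shared between both temperatures, with glands and discs from equally staged females in each half, all with the same transgene copy number. For each tissue, I will put both inputs on one gel as twofold dilutions, measure loading by total protein, and probe for FLAG, MSL1 and other complex members. Any difference must recur in a new rearing.

If each tissue looks alike across temperatures, the planned sources need no dosage adjustment. Otherwise, I will start by collecting both tissues at 25°C and list only the partners that remain tissue-specific there.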